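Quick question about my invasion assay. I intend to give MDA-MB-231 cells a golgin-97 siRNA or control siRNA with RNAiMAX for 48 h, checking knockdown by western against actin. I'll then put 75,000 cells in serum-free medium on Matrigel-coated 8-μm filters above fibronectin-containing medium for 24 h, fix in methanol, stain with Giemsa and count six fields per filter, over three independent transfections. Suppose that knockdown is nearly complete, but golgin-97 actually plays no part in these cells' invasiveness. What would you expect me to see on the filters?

Matrigel filter assays were developed for invasive, adherent tumour cells, and they rely on cells surviving without serum, crossing the matrix and staying attached underneath. MDA-MB-231 cells do all three well, and fibronectin provides both an attractant and a surface to grip. Your knockdown should also last through the assay, which ends 72 hours after transfection.

The comparison further assumes that the siRNA changes nothing else relevant. Seed matches can repress unintended transcripts, which neither your western nor repeat transfections would reveal. To shift counts clearly, though, your particular sequence would have to hit motility or survival genes hard enough to exceed ordinary filter variation, roughly 20 to 30%. That does happen, especially at high doses, but most such repression is mild, and nothing here makes it the likeliest outcome.

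I would expect plenty of purple-stained cells on the undersides of both sets of filters once you have swabbed the tops, with similar counts and a knockdown-to-control ratio scattered around one across transfections. A nearly absent golgin-97 band is entirely compatible with that. If a consistent difference did appear, check it with an independent siRNA or an siRNA-resistant rescue before attributing it to golgin-97.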